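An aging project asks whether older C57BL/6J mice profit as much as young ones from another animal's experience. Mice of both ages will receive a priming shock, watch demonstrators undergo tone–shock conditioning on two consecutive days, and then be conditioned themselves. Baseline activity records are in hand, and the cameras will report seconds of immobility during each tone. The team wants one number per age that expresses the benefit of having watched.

Start with the score, F = 100 × seconds immobile / seconds scored, excluding the shock period.

Freezing during direct conditioning reflects the mouse's own shocks and what it previously witnessed. Either contribution may depend on housing, h. At each age, write F(observer, h) = D(h) + B(h), where D is mean freezing in primed controls whose demonstrators received only tones. Subtraction gives the benefit, B(h), provided housing matches and freezing stays below ceiling. An unpaired group reveals how much is nonassociative.

Housing everyone singly seems to satisfy this while heightening social interest. However, isolation from just 24 hours before observation weakens C57BL/6J observers' later acquisition. Subtraction cancels a change in D, but cannot restore anything lost from B.

It follows that observers should live in stable groups of about four for two to four weeks, rejoin them between sessions, and wait alone only about 15 minutes before conditioning.

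Evidence is limited to young mice, and which term isolation lowers is unsettled. To check, cross housing with observation at each age and test whether B(grouped) − B(isolated) differs from zero.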